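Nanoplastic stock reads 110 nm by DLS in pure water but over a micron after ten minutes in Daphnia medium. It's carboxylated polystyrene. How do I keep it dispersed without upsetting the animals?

Calcium and magnesium in the medium are almost certainly screening and bridging the carboxyl groups. Try coating the particles with Suwannee River natural organic matter in pure water first, then adding them to stirred medium, aiming for 2 to 5 mg carbon/L.

Calcium can bridge organic matter too, so also test softer medium, around 40 to 50 mg/L as calcium carbonate, with acclimated animals. Compare each change and both together by DLS at 0, 1, 24 and 48 hours. Keep the pH near 7.8, make suspensions fresh and renew daily.

If that fails, precoat with a few mg/L of BSA or switch to PEG-coated particles. Any coating can alter toxicity, so include a coating-only control. If your stock contains azide or surfactant, dialyse it before exposing animals.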